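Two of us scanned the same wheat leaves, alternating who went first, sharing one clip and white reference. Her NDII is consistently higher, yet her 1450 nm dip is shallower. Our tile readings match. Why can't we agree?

My best bet is that she scans the lower face and you scan the upper. More water would raise NDII and deepen the 1450 nm dip together, and alternating rules out drying. In wheat flag leaves, the lower face tends to reflect more NIR and less near 1650 nm, raising NDII, yet more in the strong water bands, making the dip shallower. This probably comes from leaf structure, and a tile wouldn't reveal it.

To confirm, scan both faces of five leaves and see whether flipping reproduces the gap. If not, each save a scan without opening the clip, then each reload your usual way. Disagreement on the untouched leaf points to settings or processing, while disagreement only after reloading points to handling.

For processing, run both sets of raw files through one script. Match the NDII bands (commonly 820 and 1650 nm), smoothing, splice correction and definition of dip depth. If the gap closes, just reprocess everything.

For handling, check position along the blade and centering. A narrow or off-center blade leaves backing in view, which shrinks the absolute dip and can shift NDII. Look for lower reflectance or a step near 1000 nm in hers, and center the blade or mask the aperture.

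From then on, use the upper face at a marked midpoint over black backing. For existing data, include operator in the analysis and keep comparisons within each person's scans, since a face offset can vary with treatment. To pool them, try water thickness fitted with the PROSPECT leaf model, checking first that it agrees between faces.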